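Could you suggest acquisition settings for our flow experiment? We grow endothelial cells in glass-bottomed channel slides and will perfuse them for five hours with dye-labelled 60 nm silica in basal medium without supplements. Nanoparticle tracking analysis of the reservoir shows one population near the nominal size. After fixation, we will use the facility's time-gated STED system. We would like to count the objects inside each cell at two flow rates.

Most people would trust the reservoir measurement, run the perfusion, and turn down the laser if anything looked too bright. However, tracking analysis only sees suspended particles. In medium lacking serum, silica can collect into micrometre-wide clumps on the cells themselves. Excitation strong enough to reveal single particles then saturates the detector on the clumps, and watershed finds no dips at which to divide them. Time gating will not recover those counts.

Change the perfusate first.

1. Supplement it with 10% fetal bovine serum, then add the particle stock just before use. Adsorbed proteins probably make the silica less adhesive.
2. Start around 9 × 10¹⁰ particles/mL, about 18 µg/mL for your size.
3. Perfuse one channel at each rate, wash twice, fix, and image. That starting dose comes from static culture, so it needs checking under flow.
4. Look for separate spots on and within the cells. Lower the dose if large deposits appear.
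5. Deconvolve, threshold and watershed the full stacks, and report wholly internal objects as uptake with serum.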